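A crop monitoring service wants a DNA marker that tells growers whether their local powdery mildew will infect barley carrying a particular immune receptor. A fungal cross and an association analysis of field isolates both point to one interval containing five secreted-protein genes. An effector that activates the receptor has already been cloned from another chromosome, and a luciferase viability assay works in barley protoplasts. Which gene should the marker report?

Start from what makes an isolate fail. It is blocked when it supplies the recognised effector, the trigger, and nothing suppresses the response. Isolates can therefore differ through either trigger or suppressor.

Mapping detects only variation. If all isolates share the trigger, both maps will point to the suppressor. Because this trigger lies outside the interval, check whether infecting isolates carry it intact and expressed.

A suppressor acts only on a response that has been provoked, so pairing it with the receptor shows nothing. It follows that the first screen needs three-component wells alongside the pairs.

Measure luminescence with receptor alone (B), receptor plus trigger (D), and receptor plus trigger plus each candidate allele from both isolate classes (S). Keep trigger dose fixed, balance DNA with a neutral construct, and include receptor-free controls. Death removes B − D and the candidate restores S − D, so fractional rescue is (S − D)/(B − D).

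Base the marker on a gene whose infecting allele alone rescues, with neither allele shifting the baseline. Confirm that it predicts phenotypes across your isolates, and report other variants as untested.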